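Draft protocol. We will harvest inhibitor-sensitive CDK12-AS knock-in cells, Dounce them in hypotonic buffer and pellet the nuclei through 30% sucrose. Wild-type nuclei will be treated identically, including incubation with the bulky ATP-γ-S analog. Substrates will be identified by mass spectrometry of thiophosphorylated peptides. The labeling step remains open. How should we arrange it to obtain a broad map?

Comments. Use of the analog by other kinases is the obvious concern, but the wild-type nuclei will expose that.

Less obviously, a system known to respond to blockade is being asked to supply product for analysis. Blocking works on however little activity exists, whereas detection has a minimum yield. Native amounts of CDK12-AS can fall short, perhaps from low abundance, perhaps because the sites are already filled, leaving real substrates off your map. Since sensitivity to inhibitor doesn't guarantee enough labeling, start before the harvest:

1. Express extra, tagged CDK12-AS in the knock-in line.
2. Confirm higher expression by immunoblot, and cyclin K binding by immunoprecipitation.
3. Rotate nuclei containing about 1 mg of protein in 2 mL of hypotonic buffer with 0.5 mM MnCl₂ and 100 µM 6-PhEt-ATP-γ-S, without ATP or GTP, for two hours at 30°C.
4. Alkylate aliquots with p-nitrobenzyl mesylate and blot for thiophosphate ester. Proceed if specific labeling clearly exceeds that of the knock-in alone.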